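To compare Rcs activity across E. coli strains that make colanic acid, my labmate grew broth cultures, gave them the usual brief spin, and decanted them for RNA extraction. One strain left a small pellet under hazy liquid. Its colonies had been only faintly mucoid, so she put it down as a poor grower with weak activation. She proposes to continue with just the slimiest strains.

I would keep that strain and repeat its harvest. Anchored capsule can hinder pelleting without producing much visible slime, which tends to accompany shed polymer. She could therefore be dropping her most activated strain, although plates cannot settle that.

She should spin 1 ml at 3,300 × g for 10 minutes and divide the turbidity at mid-depth by the starting value. A ratio well above the parent's means that decanting loses cells. In that case, she should extract RNA from whole cultures, then rank all strains by normalized *wza* and *rprA* levels.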